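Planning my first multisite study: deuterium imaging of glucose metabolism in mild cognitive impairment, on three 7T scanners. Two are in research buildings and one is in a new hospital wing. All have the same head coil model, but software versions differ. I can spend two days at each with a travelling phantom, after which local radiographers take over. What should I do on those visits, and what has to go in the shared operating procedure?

Use day one to match protocols and measure flip angle, linewidth, signal-to-noise ratio and repeatability after repositioning. Record deuterium noise with room equipment on and off, especially in the hospital. Compare lights on and off against lighting isolated at its breaker, since drivers may stay powered and noisy. On day two, have the radiographers scan the phantom and a volunteer unaided, then process their raw exports before leaving, since software versions can change scaling and formats.

The procedure should specify:

- Participants follow identical fasting, dosing (commonly 0.75 g/kg orally, capped at 60 g), diabetes screening and blood sampling.
- Positioning, shimming, sequence settings and timing are fixed, typically covering 60 to 90 minutes after dosing.
- Wherever it reduces noise, the lighting breaker is off for all scans, with facilities approval and monitoring and safety systems working.
- Every session includes a predose water reference.
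- Matching local phantoms are scanned weekly and after upgrades, with pass limits and a named contact.
- Raw data are analysed centrally.

Recruit patients and controls at every site, so scanner differences cannot mimic disease.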